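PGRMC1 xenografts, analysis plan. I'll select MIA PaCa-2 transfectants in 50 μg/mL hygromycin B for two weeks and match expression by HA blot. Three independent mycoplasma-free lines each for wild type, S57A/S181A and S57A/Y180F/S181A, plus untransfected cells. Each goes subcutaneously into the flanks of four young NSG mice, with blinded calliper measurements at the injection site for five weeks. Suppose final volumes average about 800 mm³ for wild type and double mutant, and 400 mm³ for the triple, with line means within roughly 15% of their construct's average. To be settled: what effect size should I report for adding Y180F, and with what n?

To isolate Y180F, I need the triple mutant set against S57A/S181A, since those constructs differ only at that residue. That gives 400 versus 800 mm³. Wild type happens to give the same ratio, but that comparison involves three substitutions.

Could the callipers be measuring mouse tissue? NSG mice can develop spontaneous tumours, but these are rare in young animals over five weeks, and they would have to appear repeatedly at the injection site and sort by construct. MIA PaCa-2 cells readily form tumours there. Host stroma and vessels will contribute some volume, but as part of the graft's growth, so I see no reason to doubt the comparison on that ground.

Could I simply have picked three slow lines? Independent transfectants do vary, but expression is matched, and the line means span roughly 680–920 mm³ for the double mutant and 340–460 mm³ for the triple. That scatter is far too small to make chance a likely explanation for a twofold gap. It does determine my unit of analysis, because four mice carrying one line are repeated measurements of that line. I'll average within mice if both flanks are used, then within lines, and compare log line means. A between-line standard deviation of about 15% gives a standard error of roughly 0.12 on the log ratio, with four degrees of freedom.

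I'll report that adding Y180F to the S57A/S181A background halved tumour volume at five weeks, a ratio of 0.50 and a difference of about 400 mm³, with n = 3 independent lines per construct and four mice per line, making twelve mice per construct. The 95% confidence interval for the ratio would be roughly 0.35–0.70, which I'll recalculate from the actual line means.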